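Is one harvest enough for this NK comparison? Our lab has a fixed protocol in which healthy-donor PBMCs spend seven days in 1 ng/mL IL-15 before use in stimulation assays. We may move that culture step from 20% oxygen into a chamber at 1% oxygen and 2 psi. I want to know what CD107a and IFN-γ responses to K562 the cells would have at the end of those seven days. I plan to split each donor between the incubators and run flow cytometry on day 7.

Yes, one harvest on day 7 is the right design.

Timing causes trouble when someone cultures for a week hoping to capture the strongest hypoxic suppression. In this system, CD107a and IFN-γ are reduced on day 3, and that reduction is gone by day 7, so those experiments need the earlier challenge. You are asking what the cells are like at the end of a fixed seven-day protocol. A day-3 result would describe cells at a stage you never use.

Go ahead with your paired cultures. Challenge with K562 for five hours at each culture's oxygen level, subtract the matching unstimulated values, and show both arms with each donor's hypoxia/normoxia ratio. Expect similar CD107a and more IFN-γ from the hypoxic arm. Those are real properties of the week-old cultures and answer your question. Word the result in terms of the two markers, since killing requires a target-death assay and hypoxic enriched NK cells can kill poorly with normal CD107a.

Keep your schedule, and use the day-7 comparison to decide whether to move incubators.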